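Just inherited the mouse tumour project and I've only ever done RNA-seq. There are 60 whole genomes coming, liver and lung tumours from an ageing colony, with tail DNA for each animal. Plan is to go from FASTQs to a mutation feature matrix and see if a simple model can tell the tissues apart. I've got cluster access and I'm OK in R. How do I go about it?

I'd use nf-core/sarek, testing one tumour and tail pair first.

1. Check FASTQ quality, align to GRCm39 with BWA-MEM2 and mark duplicates. Aim for at least 30x.
2. Call each tumour against its tail with Mutect2 and Strelka2, keeping shared PASS calls. Filter against a panel of your tails and Mouse Genomes Project variants, and confirm that pairs match.
3. In R, build 96-channel trinucleotide proportions with MutationalPatterns. Add log burden, then regional density if counts allow.
4. Run PCA, colouring by tissue, batch, sex and age to spot confounding.
5. Fit elastic net logistic regression with glmnet (alpha 0.5), using nested five-fold cross-validation grouped by animal. Compare balanced accuracy against shuffled labels and burden alone.

Spontaneous mouse tumours can have few mutations, so collapse to six substitution classes if counts are sparse.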